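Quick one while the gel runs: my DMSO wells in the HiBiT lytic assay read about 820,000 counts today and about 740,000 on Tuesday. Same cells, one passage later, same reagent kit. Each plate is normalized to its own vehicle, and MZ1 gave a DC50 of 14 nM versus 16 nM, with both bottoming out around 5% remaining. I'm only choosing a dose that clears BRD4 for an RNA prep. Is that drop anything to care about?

No, that's nothing to worry about. A difference of about 10% in raw counts is ordinary between days, and small changes in cell number, reagent temperature or time before reading would easily explain it. Normalizing each plate to its own vehicle takes care of that, and 14 versus 16 nM with the same 5% floor is effectively the same result.

For the RNA prep, I'd use the lowest concentration that sits comfortably on the plateau in both curves, probably 100 to 250 nM MZ1. Going much higher gains little and costs selectivity, as BRD2 and BRD3 are increasingly degraded too.

- Keep the cell density and medium close to your assay conditions. Harvesting at about four to six hours favors direct transcriptional effects, but if your curves came from a longer treatment, check that BRD4 is gone by then.
- Match DMSO across samples, ideally at 0.1% or less, and collect at least three biological replicates. Add cis-MZ1 at the same dose if you want to separate degradation from bromodomain inhibition.
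- If this is for sequencing, consider spike-ins added per cell, since BRD4 loss can lower transcription broadly and standard normalization can hide that.

Treat one spare well alongside and read it by HiBiT at harvest, so you know BRD4 was cleared in that very experiment.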